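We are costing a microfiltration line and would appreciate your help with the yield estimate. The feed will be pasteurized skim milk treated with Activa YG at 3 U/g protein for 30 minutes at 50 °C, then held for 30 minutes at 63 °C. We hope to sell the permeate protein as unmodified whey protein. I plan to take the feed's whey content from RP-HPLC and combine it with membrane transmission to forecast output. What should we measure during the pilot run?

Check the feed first, because your forecast assumes that its whey proteins survive. Activa YG under these conditions reduces whey monomers, while their RP-HPLC peaks can remain steady or even enlarge. Using those areas could have you budgeting for product that isn't there. Cross-linked species sharing the peaks are a plausible explanation, though not a demonstrated one.

1. Measure whey proteins by RP-HPLC before adding enzyme. That value is valid, but it is only a ceiling on the unmodified protein available afterwards.
2. From the same milk, prepare 0, 1, 2 and 3 U/g portions with identical incubation and heating. Retain some milk without the final hold, to distinguish heat from the preparation.
3. Compare equal loadings by non-reducing SDS-PAGE on a 4–20% gradient gel with milk protein standards. This matters most. Expect the whey monomer bands to weaken progressively against the heated enzyme-free lane. Run the pilot feed and permeate too.
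4. For bulk transmission, adjust permeate and retentate samples to pH 4.6, filter at 0.45 µm, and calculate filtrate protein as Dumas nitrogen × 6.38. Transmission is the permeate concentration divided by the retentate concentration. Modified whey protein may be counted by this assay, so it cannot justify the word "unmodified".
5. If the costing needs a surviving monomer percentage, begin by trying calibrated densitometry. Inspection of the gel alone gives you only the direction of change.
6. Should you need to know whether enzyme activity is responsible, put milk containing an equal dose of previously inactivated preparation through HPLC and the gel. Include a reducing gel, as disulfide aggregation can weaken non-reducing bands as well.

Build the present forecast on bulk whey protein from step 4, and leave out any premium for unmodified protein unless the gels support it.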